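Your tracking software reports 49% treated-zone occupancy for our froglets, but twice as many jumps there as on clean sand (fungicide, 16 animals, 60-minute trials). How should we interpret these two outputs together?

The jumps suggest that the froglets react to the fungicide, possibly through skin irritation, but 60 minutes is too short to tell whether they avoid it. Avoidance may depend on where they eventually rest, so occupancy can start near 50% and be much lower over a day.

I'd check these in order:

1. Confirm that the jumps are real. Hand-score a few minutes per side for several animals, blind to treatment. Glare or poorer contrast on sprayed sand can make the tracked point flicker. If counts disagree, raise the minimum jump distance or count manually.

2. See whether most animals show it. Calculate jumps per minute spent on each side and compare the 16 pairs with a Wilcoxon signed-rank test, since two restless froglets could double a pooled count.

3. Look at where jumps start and finish. Assign them by take-off zone. Short hops within the treated half fit irritation, whereas jumps directed towards clean sand suggest escape.

4. Repeat over 24 hours, with damp sand and infrared at night. Plot individual occupancy hourly, because an average can hide late avoidance or opposing preferences, and extend if it is still drifting.

Meanwhile, if the difference holds, report increased jumping with no avoidance detected within 60 minutes, stating that later avoidance is untested. Give confidence intervals for both, though they describe only that hour. Fully treated versus water-sprayed arenas at matched moisture would then test the activity effect directly.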